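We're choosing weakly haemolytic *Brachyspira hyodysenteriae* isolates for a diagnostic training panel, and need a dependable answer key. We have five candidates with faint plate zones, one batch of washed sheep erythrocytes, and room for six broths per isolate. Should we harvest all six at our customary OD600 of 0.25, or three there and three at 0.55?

Most people would worry first about variation between blood batches, but you are using only one. What concerns me is that the first design judges different strains under a single condition, which marks down any whose best performance lies elsewhere. Enzymes that soften plant tissue show this well: a capable one can look almost inert when all are compared in a buffer far from its preferred pH.

Your equivalent of the buffer is harvest density. Six replicates could give you a very precise underestimate of an isolate's capacity, and a wrong answer key.

Take the second design. Nobody knows why, but some isolates that look weak on plates and at 0.25 equal a strong reference at about 0.55. Grow strong and weak controls to both densities, and compare at each separately. Look especially closely at any candidate outside the usual weak lineage, and use as weak examples only those that remain well below the strong reference both times.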